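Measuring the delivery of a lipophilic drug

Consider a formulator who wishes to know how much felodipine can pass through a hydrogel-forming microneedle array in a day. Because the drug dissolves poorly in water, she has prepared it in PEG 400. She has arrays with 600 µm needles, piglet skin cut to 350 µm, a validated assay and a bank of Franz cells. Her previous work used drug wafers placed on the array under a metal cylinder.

A liquid reservoir calls for an array restrained by a clamped, open grid. Merely exchanging the cylinder for a porous weight is unreliable, because the needles may withdraw before skin water has swollen them. PEG 400 cannot swell them in its place, and the cell then records no delivery even for a deliverable drug.

The skin is first attached beneath a 0.5 mm steel ring, whose opening accommodates the expanding hydrogel. The array is pressed in for 30 seconds against dental wax. A rigid steel grid, about 28 mm across with 60 mm² open centrally, is laid over both, followed by the donor chamber, and the stack is clamped to the receiver. About 1 mL of solution is added last, and the donor is sealed.

Sampling begins by 15 minutes, with enough receiver co-solvent to maintain sink conditions. Cells without needles measure passage through the surrounding skin. Since these dimensions rest on little evidence, a preliminary run should confirm that the needles finish swollen and embedded, leaving a complete pattern on methylene blue staining.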